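When a sequencing control containing twenty bacterial species finally reports twenty, it is easy to think that the filter is now correct. But the abundance cutoff that achieved this was tested only on plentiful organisms. Apply it to a natural community, full of rare ones, and real diversity goes out with the artifacts.

A biochemist can make a related mistake by looking for bound, radioactive RNA only at a protein's usual position on a gel. Sometimes the label sits on a scarce, slower form, and nobody knows why. The mechanisms differ, but both criteria are modelled on the majority and overlook a real minority.

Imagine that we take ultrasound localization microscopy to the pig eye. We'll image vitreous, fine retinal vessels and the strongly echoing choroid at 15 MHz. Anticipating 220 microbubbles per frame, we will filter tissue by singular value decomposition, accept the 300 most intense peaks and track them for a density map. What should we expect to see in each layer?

Our expected count resembles the twenty species: a number that is true of a clean case, used to justify a rule for a messy one. The peaks on offer include clutter and noise, which, with the choroid, probably outrank dim bubbles. Retinal vessels are then the minority that never gets scored. I would expect a convincing choroid and suspect a retina that is too sparse, or absent, inviting a false diagnosis of poor flow.

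In rabbits, a cap can erase that layer even when it exceeds the expected bubble count. In pigs we need to check, by reconstructing the same frames with the cap off and everything else unchanged. If the cap is responsible, connected vessels should emerge above the background in the vitreous. False localizations will come with them, so a measurable map needs more cleaning beforehand. Register before the tissue filter, subtract the vitreous intensity's standard deviation, and treat each flow direction separately. Then localize with no routinely reached cap, retain tracks of at least 10 frames, and verify that the vitreous is almost clear.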